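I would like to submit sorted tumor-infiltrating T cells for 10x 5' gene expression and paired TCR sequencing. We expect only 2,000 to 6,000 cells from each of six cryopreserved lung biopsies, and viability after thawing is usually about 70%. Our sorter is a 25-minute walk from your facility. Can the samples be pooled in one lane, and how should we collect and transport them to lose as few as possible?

Yes, pooling suits these numbers, provided each biopsy is hashtagged. If your estimates are sorted live cells, 12,000 to 36,000 in total should fit one lane, with perhaps a third to a half recovered after handling and capture.

- Thaw all six together into warm medium with DNase. Add a different TotalSeq-C hashtag to each alongside the sort antibodies, after Fc block, so the tags need no washes after sorting.
- Sort live CD45-positive, CD3-positive singlets through a 100 µm nozzle. This removes the dead cells, so 70% starting viability is fine.
- Collect all six into one chilled 1.5 mL low-bind tube, precoated with BSA and holding about 200 µL of medium with 10% FBS. Avoid EDTA, which inhibits reverse transcription, and record each sample's count.
- Carry the tube on wet ice. The walk is fine, but aim for loading within an hour of finishing the sort.
- Plan on one spin at arrival, at 400 g for five minutes in a swinging bucket, leaving about 40 µL. Keep the supernatant until the cells are counted.

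If the biopsies come from different patients, genotype demultiplexing can rescue weak hashtags or replace them, although replacing them needs reference genotypes to identify each patient.

Please book the loading time beforehand and request gene expression, TCR and Feature Barcode libraries. A rehearsal with 20,000 sorted PBMCs will show your losses before you commit the biopsies.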